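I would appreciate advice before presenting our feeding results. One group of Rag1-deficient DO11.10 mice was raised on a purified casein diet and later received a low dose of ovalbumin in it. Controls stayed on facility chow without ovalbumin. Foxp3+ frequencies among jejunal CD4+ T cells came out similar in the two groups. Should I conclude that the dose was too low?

Add a casein-only group first, raised identically, and compare jejunal Treg percentages and numbers against it. Chow-fed mice of this line can surpass wild-type gut Treg frequencies without ovalbumin, even though Tregs are absent from the thymus and scarce in the spleen. Purified food lowers that baseline, so your diet difference could conceal real induction. Staining Helios or Neuropilin-1, or testing demethylation, will not rescue the comparison, as the background misleadingly resembles thymic Tregs. Experience elsewhere is inconsistent, so establish your facility's baseline for each diet and tissue.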